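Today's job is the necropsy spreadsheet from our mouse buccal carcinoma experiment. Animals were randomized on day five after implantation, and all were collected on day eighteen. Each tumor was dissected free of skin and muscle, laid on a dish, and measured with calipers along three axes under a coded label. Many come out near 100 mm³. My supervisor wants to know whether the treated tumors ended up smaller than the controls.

I should first settle what was between the jaws. In a living mouse, a small cheek tumor sits inside muscle, and calipers take in both. A reading around 100 mm³ can then mean hardly any tumor, which spoils enrollment and fold-change unless the baseline is imaged.

These specimens were trimmed before anyone measured them, so that extra tissue is gone. Depth was measured too, and allocation went by date, with no dependence on an early size reading. I can take the numbers as ordinary estimates of tumor size.

I will calculate each volume as π/6 × length × width × depth, check for entry errors, and confirm that every randomized mouse is accounted for, including any with no tumor to collect. Then I will decode the labels and plot every animal by group. If all volumes are positive and their logarithms look reasonably distributed, I will use Welch's t-test on the logs and report the ratio of geometric means with its confidence interval. The spreadsheet already holds what this question needs.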